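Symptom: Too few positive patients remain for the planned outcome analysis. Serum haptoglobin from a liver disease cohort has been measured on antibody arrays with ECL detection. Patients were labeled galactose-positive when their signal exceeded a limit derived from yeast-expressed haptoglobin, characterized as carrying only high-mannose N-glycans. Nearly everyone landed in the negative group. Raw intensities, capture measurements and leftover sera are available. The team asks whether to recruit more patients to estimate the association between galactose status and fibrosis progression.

A glycoprotein without detectable galactose can still give a strong ECL signal. High-mannose yeast protein can even read higher than a galactosylated form, so a limit based on it may put true positives in the negative group. Recruiting more patients would not correct those labels or the resulting association.

First compare the yeast wells with buffer-only spots and with patient wells at matched capture. This check matters because the effect rests on limited evidence and has not appeared consistently across laboratories.

Next, digest serum haptoglobin with β1-4-galactosidase, include mock digests, verify removal independently and recheck capture. Work at inputs where signal still rises with concentration. Investigate digested wells that stay well above buffer, then set the limit at their replicate mean plus three standard deviations. Relabel patients as positive only when they exceed it and lose signal on digestion. Probe all samples with microvirin, and treat ECL signals in high-mannose samples as ambiguous until digestion or mass spectrometry supports galactose.

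Only then recount the groups, refit the fibrosis model and decide whether more patients are needed.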